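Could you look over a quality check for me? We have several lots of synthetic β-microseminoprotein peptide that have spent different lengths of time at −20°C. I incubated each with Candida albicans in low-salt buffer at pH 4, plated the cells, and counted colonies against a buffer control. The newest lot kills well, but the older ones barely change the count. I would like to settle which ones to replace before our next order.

Hold the order until you have retested the older lots with EDTA. These peptides can stop killing during storage, probably because they bind trace calcium, and chelation can bring the activity back. Acidic buffer without added calcium does not prevent this, and your active lot cannot tell you what is bound to the others.

For each lot, run peptide alone and peptide premixed with equimolar EDTA, such as 25 µM each. Share a buffer control and an EDTA-only control across lots, and include known active peptide with EDTA. Use replicate tubes of about 10,000 cells, matched in volume and at pH 4, for four hours at 37°C.

Calculate percent killing as 100 × (1 − treated colonies / control colonies). For any tube containing EDTA, the denominator is the EDTA-only count, since the chelator can itself inhibit fungi.

Set your pass mark from fresh peptide of the same sequence. Keep lots that pass either way, and label those needing EDTA. Recovery may be incomplete, so try a twofold molar excess with its own control on any failures. Replace only lots that repeatedly fail while the positive control kills and EDTA alone does not.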